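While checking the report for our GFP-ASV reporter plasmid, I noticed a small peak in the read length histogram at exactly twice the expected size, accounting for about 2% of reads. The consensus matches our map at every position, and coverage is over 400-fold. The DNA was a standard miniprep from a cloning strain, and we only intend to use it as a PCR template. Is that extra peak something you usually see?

Yes, that is a common sight in whole-plasmid sequencing, and your prep is fine to use. A peak at exactly twice the expected length is almost always a plasmid dimer, meaning two copies joined head to tail in one circle. These arise in the cells, and a few percent is unremarkable even in recA cloning strains. Occasionally two molecules are also reported as a single read, which is equally harmless.

A dimer carries the same sequence and primer sites as the monomer, so it gives the same PCR product. With a perfect consensus at over 400-fold coverage, there is no reason to reprep or resequence.

Go ahead with about 0.1 to 1 ng of template per 50 µL reaction and a high-fidelity polymerase. If the product is going into a transformation, treat it with DpnI for an hour at 37 °C to remove the template. Check that your reverse primer includes or excludes the ASV tag as intended, since it sits just before the stop codon.

Dimers would only deserve attention if they became a large share of a later prep and you needed consistent copy number for reporter measurements. In that case, retransform into a recA strain and choose a colony whose uncut plasmid runs as a monomer on a gel.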